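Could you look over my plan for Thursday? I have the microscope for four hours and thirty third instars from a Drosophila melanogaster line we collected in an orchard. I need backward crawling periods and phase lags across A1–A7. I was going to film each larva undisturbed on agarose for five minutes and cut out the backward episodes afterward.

Spend the first hour practicing tying a single strand teased from dental floss around the thorax, because undisturbed larvae will give you mostly one- or two-wave reversals, too brief for phase analysis.

Tighten until the body indents, without cutting it, and keep the tie on throughout filming. The best tension is undocumented, so if peristalsis stops, tie a fresh larva more loosely.

Expect episodes of 3–10 backward waves, and analyze the straight ones. Their abdominal lags resemble those of isolated nervous systems, but report your periods as constriction-induced, since spontaneous speed may differ.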